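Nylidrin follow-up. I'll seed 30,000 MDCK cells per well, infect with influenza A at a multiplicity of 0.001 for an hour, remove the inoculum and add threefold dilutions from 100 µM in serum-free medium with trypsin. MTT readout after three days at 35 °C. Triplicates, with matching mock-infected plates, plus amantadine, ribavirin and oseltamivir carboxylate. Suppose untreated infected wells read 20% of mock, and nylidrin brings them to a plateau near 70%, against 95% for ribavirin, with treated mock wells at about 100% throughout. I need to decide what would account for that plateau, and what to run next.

MTT reports the metabolic activity of surviving cells. At a multiplicity of 0.001, almost all cells start uninfected, so the fall to 20% over three days depends on repeated rounds of spread, and slowing that spread preserves signal. Nylidrin restores (70 − 20)/(100 − 20), or about 63%, of the lost signal, against about 94% for ribavirin.

Could nylidrin simply be boosting dye reduction? Raising 20% to 70% would take a 3.5-fold boost, and treated mock wells stay at about 100% at every dose. That argues strongly against a dye or growth effect, and also against toxicity capping the plateau. Keeping infected cells alive while virus grows freely is possible in principle, but it would require holding off death in a heavily infected monolayer for much of the assay. Reduced spread is the simpler explanation.

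My working reading is real but incomplete antiviral activity. The drug's effect levels off while some replication continues, and that residual virus damages part of the monolayer by day three. The 70% figure measures cell protection and does not translate into a percentage drop in virus.

Next I'll measure infectious yield by plaque assay at 24, 48 and 72 hours, using doses below and on the plateau alongside vehicle and ribavirin. I expect lower, delayed titres that stop improving at plateau doses. That will put a size on the inhibition, and a time-of-addition experiment can then locate the affected step.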